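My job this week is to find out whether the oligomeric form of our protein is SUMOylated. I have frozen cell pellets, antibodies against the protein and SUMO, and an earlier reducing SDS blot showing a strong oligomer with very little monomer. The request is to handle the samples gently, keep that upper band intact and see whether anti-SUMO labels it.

Keeping the band intact could defeat the purpose. An SDS-resistant assembly may bury SUMO even after transfer, however well the protein antibody binds. If the intact band gives a specific signal, I am done, but I need released monomers to interpret a blank.

I'll do the pull-down in NEM and split the beads evenly, saving one gently prepared portion for comparison. The remainder will sit in reducing 2× SDS loading buffer at 95°C for a trial series of 5, 15, 30 and 60 minutes. I'll keep the least severe treatment that shifts nearly all the protein into the monomer band, checking that this band actually gains signal. Damage would send me to longer, cooler incubations.

With both preparations on one gel, I'll look for newly visible SUMO on a band of our protein, about 15–20 kDa above monomer per SUMO, and confirm it by SUMO protease sensitivity. How often masking happens is unknown, so this comparison is my test. Without successful dissociation and a visible positive control, I won't call anything negative.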